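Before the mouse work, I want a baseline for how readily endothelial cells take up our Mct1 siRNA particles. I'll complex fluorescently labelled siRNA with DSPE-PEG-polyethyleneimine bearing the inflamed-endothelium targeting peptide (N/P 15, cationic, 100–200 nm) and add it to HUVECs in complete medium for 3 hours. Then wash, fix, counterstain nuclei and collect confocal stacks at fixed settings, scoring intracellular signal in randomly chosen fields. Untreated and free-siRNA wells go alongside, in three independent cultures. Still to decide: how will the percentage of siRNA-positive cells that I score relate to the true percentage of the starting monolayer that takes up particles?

I can only score cells that stay attached, so I first wonder whether polyethyleneimine kills the heaviest takers. Assuming 50–100 nM siRNA, N/P 15 means roughly 1–3 µg/mL of polyethyleneimine. That is modest for three hours with PEG shielding and serum present. Even if 80% took up particles and a tenth of the monolayer detached, all positive, I would score 78%. Reaching 70% would require losing a third, which seems unlikely.

Could particles run out? Half a millilitre holds roughly 10¹³ siRNA molecules, or billions of particles, for about 10⁵ cells. Supply is ample, and endocytosis takes minutes to tens of minutes.

Surface-bound particles could look internal where HUVECs are thinner than an optical section, while dim cells could be missed. Most cells that bind particles for three hours will also internalise some, though, and the thicker perinuclear region allows a fair check.

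I therefore expect the scored percentage to approximate the true one, probably within several points for detectable uptake. I would confirm that nuclei per field match the untreated wells, and treat this as a baseline for resting endothelium, since inflamed cells may take up more.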